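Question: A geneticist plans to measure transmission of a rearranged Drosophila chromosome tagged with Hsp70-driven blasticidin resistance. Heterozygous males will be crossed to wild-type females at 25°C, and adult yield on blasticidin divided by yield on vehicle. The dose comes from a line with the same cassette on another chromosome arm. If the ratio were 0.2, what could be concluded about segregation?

Model answer: The assay infers inheritance from survival, using an uninduced promoter whose adequacy is borrowed from another genomic position. Neighbouring DNA influences resting expression, which probably explains why an identical cassette can protect in one place and fail in another.

Here every carrier killed by blasticidin would be scored as a chromosome never transmitted. The estimate would err downward, and a fair 50% could masquerade as segregation distortion. A ratio of 0.2 therefore cannot establish biased transmission.

Whether Hsp70 needs inducing depends on both marker and site. Its basal activity can be sufficient for G418, puromycin and blasticidin where hph requires heat, and blasticidin resistance can itself require heat elsewhere in the genome.

The geneticist should calibrate this insertion, testing the cross and non-carriers over a dose series with and without shocks of 37°C for 30 minutes, given 24 hours after setup and on days 3, 5 and 7. Each ratio needs a vehicle control with matching heat treatment. A rise to about 0.5, with all survivors carriers by PCR, would point to inadequate induction. If it stays low, adults from vehicle vials should be genotyped before any distortion is claimed.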